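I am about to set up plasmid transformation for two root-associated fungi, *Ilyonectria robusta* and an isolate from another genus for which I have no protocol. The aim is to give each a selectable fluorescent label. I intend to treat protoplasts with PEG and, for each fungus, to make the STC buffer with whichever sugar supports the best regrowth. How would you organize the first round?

Choose by transformants, because good regrowth can accompany failed transformation. For *I. robusta*, use 200 g/L mannitol in both STC and 40% PEG4000, which gives tens of times more transformants than sorbitol or sucrose.

Your other fungus may prefer something else. Split one protoplast batch among all three sugars at equal molarity with 40% PEG4000, include a no-DNA control, and select on both mannitol and sucrose recovery media. If all fail, check protoplast survival and vary the PEG concentration. If any succeed, adopt the combination giving the most transformants.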